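If a scanner is equally noisy with the room lights on and off, you might acquit the lighting. Yet switched-off fittings can still disturb faint deuterium signals, probably because their electronics remain energised. When a supposedly silenced source contributes to both sides of a comparison, their agreement can deceive you.

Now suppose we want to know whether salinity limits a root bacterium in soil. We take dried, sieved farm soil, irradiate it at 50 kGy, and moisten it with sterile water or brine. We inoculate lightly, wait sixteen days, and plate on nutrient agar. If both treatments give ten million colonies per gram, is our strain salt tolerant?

Think of irradiation as the light switch, and surviving bacteria as the live electronics. They could fill the plates from salty soil while our strain fails, and we would announce a tolerance it lacks. Unlike electrical noise, they reproduce, so a quiet first day proves little.

Dried soil really can contain viable *Deinococcus* after doses this large, although how often is unknown. Before assigning those colonies to our strain, we need uninoculated bottles at both salinities, incubated all sixteen days, with their plates kept at least a week. We should also identify colony types by strain-specific PCR. If the controls grow, we autoclave moist 50 g portions at 123°C for 20 minutes, retest, and start again.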